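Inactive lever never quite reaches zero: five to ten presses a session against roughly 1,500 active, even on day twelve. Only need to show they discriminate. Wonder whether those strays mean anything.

Those strays are almost certainly just background. Five to ten against 1,500 puts more than 99% of presses on the active lever, which is about as clear as discrimination gets. Animals keep exploring and occasionally bump or lean on the other lever however well trained they are, so I shouldn't expect zero, even on day twelve.

I'll plot active and inactive presses across days with individual animals shown, and report the within-animal comparison between levers. No need for extra training or any change to the task.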